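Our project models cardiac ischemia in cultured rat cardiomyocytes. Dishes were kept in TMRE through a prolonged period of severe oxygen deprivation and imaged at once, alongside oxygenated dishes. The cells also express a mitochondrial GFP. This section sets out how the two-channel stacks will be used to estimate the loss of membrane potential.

We will first inspect slices for bright puncta within mitochondria. In hypoxic worm muscle, TMRE also labels protein aggregates, which can make a weakened signal look normal. Whether cardiomyocytes behave likewise is uncertain, so exclusion will apply only if puncta appear. In that case, we will count them separately, expand each by one resolution width, and delete them from the GFP mask. We will normalize the remaining background-corrected median to same-day oxygenated cells. An aggregate reporter will test whether we are mistakenly discarding polarized fragments, and FCCP should collapse the retained signal.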